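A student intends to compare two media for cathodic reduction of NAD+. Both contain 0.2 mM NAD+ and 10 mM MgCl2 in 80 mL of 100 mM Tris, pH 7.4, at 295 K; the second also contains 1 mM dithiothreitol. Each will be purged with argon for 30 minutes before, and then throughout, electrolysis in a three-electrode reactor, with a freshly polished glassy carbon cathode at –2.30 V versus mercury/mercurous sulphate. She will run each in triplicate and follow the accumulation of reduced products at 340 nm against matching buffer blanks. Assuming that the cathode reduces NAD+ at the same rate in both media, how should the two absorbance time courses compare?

The two time courses should overlap within experimental error, rising at the same initial rate and levelling off together as NAD+ is consumed.

Dithiothreitol is a reducing agent present in fivefold excess, so direct reduction is worth considering. However, it acts through thiol–disulphide exchange, whereas making NADH requires hydride transfer to the nicotinamide ring. Without an enzyme, that reaction is negligible at pH 7.4 and 295 K, which is why the two routinely coexist in dehydrogenase assays. Neither reduced nor oxidised dithiothreitol absorbs appreciably at 340 nm, and the matching blanks remove any small background. The absorbance increase in both media therefore comes from reduction at the cathode.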